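What else disappears when you block a delivery route? Immunologists deplete Sec22b to stop traffic from the endoplasmic reticulum and test its role in displaying antigens. Compartments carrying the enzyme IRAP can vanish too, possibly through misrouting. Since IRAP loss itself impairs display, the route may receive undue credit.

Whenever machinery is shared, an intervention can have more effects than its label admits.

**Exercise**

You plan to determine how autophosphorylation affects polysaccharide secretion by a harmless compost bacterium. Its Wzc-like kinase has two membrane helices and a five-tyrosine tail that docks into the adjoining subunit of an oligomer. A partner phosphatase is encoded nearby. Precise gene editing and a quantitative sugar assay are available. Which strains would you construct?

**Solution**

The tail serves both signalling and assembly, so altering it risks charging two losses to one account. Replacing its tyrosines with phenylalanine would correspond to depleting Sec22b: phosphorylation is the intended loss, and a subunit contact is the probable bystander. There is an extra twist, known from one organism. Phosphate probably breaks that same contact, so a supposedly unphosphorylated mutant can act phosphorylated, making a brake look like an accelerator.

Choose strains that retain the tail:

- Inactivate the kinase by changing its Walker A lysine to alanine.
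- Delete the phosphatase to increase phosphorylation.
- Combine these mutations, expecting the output of the inactive kinase if the phosphatase works by opposing it.

Measure each against the parent. Higher output in the first and lower in the second indicates that phosphorylation inhibits secretion, and the reverse indicates that it promotes secretion.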